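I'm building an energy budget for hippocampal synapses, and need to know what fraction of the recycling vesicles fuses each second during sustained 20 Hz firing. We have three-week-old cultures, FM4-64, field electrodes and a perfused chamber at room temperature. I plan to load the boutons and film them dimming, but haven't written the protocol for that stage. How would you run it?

Start from the fact that you will count events by the disappearance of a label. That requires a way out for the label, because whatever gets caught again tells a false story about its new holder. Immunologists meet this when they trap single cells in tiny open particles to collect their antibodies. Stray antibody sticks to other particles and makes idle cells look productive, unless a soluble binder intercepts it.

Your stray material is dye that clings to fused membrane or gets taken back inside. Used vesicles would pass for unused ones, so your budget would charge too little for vesicle cycling. Not every laboratory finds this, so measure it in your cultures.

FM4-64 must get away before the membrane is retrieved, and flow carries off only what has already dissolved. After loading, wash with about 1 mM Captisol, a β-cyclodextrin that captures the dye. Keep it flowing, with glutamate receptor blockers, during the baseline and the entire train. Run sister coverslips without it to see the size of the bias, and others with Captisol and the faster-dissociating FM2-10. If FM2-10 still destains faster, improve clearance before putting any rate into your model.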